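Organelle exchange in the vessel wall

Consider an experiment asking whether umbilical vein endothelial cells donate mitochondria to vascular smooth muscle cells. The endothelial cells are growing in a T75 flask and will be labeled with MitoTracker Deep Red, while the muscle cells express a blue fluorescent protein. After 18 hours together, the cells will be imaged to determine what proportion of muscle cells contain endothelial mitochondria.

Give stained donors about 24 hours in dye-free medium before they meet the recipients. Dye continues to escape after rinsing or a short rest, accumulates in neighboring cells' mitochondria, and can overwhelm genuine transfer.

1. Label attached donors for 20 minutes at 37°C with 100 nM dye in 10 mL complete medium.
2. Follow a thorough PBS rinse with five 10 mL medium washes.
3. Add 12 mL fresh medium and incubate for 24 hours, keeping this time consistent between runs.
4. Remove the medium, rinse, trypsinize, neutralize and centrifuge.
5. Wash the pellet twice with 10 mL medium, then plate 1:1 with recipients.

The interval has been examined in few cell types. To validate it, rest donors for 1, 6, 16 or 24 hours, then culture them over recipients in 0.4 µm inserts for 18 hours. Choose a rest that leaves donors bright and recipients indistinguishable from unstained-donor controls, and retain this control thereafter.

Uniform staining of a recipient's whole network suggests leakage. Important findings require confirmation with a mitochondrially targeted fluorescent protein.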